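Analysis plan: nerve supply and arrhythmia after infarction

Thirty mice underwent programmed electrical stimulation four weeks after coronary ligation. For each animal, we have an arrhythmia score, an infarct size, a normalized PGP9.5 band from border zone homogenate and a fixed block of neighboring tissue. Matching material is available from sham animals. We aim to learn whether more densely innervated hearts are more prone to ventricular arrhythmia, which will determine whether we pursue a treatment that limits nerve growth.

The predictor will come from the fixed blocks. PGP9.5 (UCHL1) in homogenate is largely a cardiomyocyte product even before injury, and myocytes drive its rise after infarction. A correlation between the band and arrhythmia could therefore reflect injured muscle and send us after the wrong target.

We will co-label sections for PGP9.5, troponin T and tyrosine hydroxylase at matched locations, depths and orientations. With thresholds set against myocyte staining in both groups, we will segment only fiber-shaped profiles outside myocytes and inspect the masks. Density will be fiber area divided by myocardial area, averaged per mouse and scaled to the sham mean.

Arrhythmia score will then be modeled against density, adjusting for infarct size. Myocyte size will be reported because hypertrophy spreads fibers apart. We will pursue the treatment only if tyrosine hydroxylase fibers support the association.

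The band will be analyzed separately as total myocardial UCHL1. Its neuronal share is probably under a third at baseline, although evidence is sparse and confirmation would require denervated or cell-specific knockout tissue.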